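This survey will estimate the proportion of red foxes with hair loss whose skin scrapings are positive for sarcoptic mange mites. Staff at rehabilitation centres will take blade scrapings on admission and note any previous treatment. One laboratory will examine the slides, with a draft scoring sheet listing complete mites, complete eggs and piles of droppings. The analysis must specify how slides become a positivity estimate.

Scoring will allow for incomplete specimens. In human scabies, about one blade scraping in three with mite material contains fragments without a complete mite or egg. The figure need not carry over to foxes, but the draft sheet would score any fragment-only slide negative, whether the pieces arose in the skin or during collection.

Before reading begins, we will define mite fragments as mouthparts, legs, body pieces, bristles or spines, and eggshell fragments as halves, slivers or scraps. Slivers and scraps will be read twice.

Consecutive slides will be retained until routine scoring gives about 40 positives. A second microscopist, unaware of the scores, will list every feature on every retained slide. We will count routine negatives bearing fragments accepted by two readers. No correction will be borrowed from human data, and treated foxes will be tabulated separately, since remains alone do not demonstrate living mites.

If that count is zero, the draft sheet will stand. Otherwise we will add both categories, accept either as positive, and present positivity with and without them.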